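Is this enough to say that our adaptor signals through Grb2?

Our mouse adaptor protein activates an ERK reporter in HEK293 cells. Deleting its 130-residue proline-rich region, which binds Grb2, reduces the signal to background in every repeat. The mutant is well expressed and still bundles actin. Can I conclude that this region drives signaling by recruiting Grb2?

Not yet. A cut that big can knock out an untouched neighboring element while sparing expression and bundling. Cover the region and both sides with back-to-back deletions of 10 to 25 residues, and try fragments lacking the region. If only a neighboring deletion kills signaling, and a fragment containing that neighbor signals alone, the activity belongs there.

Wherever a small deletion kills activity, substitute scrambled or unrelated sequence of identical length. Recovery suggests a spacer. Judge signaling and bundling separately, then see whether Grb2's binding site matches your map.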